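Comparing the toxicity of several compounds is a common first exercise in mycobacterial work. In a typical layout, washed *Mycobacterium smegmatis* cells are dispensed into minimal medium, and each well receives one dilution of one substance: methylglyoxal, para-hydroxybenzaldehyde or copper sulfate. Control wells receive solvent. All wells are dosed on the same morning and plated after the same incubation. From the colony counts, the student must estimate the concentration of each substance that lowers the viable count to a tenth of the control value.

Keep the common schedule and fit an ordinary dose-response curve for each substance. Separate schedules become necessary when an aldehyde and copper act on the same cells, because giving the aldehyde first can reverse its effect on copper killing. In this layout, each well contains only one test substance, so there is no order of addition to consider. Equal exposure time is what makes the comparison fair.

Convert the counts to colony-forming units per mL, and calculate log10(treated / solvent control) at every concentration. Plot this against log concentration, fit a decreasing curve, and read off where it crosses −1. Treat empty plates as bounds set by the detection limit. If the curve never reaches −1, report that the required concentration exceeds the highest one tested.

Obtain an estimate from each independent culture, then report the geometric mean and its confidence interval, stating the medium and incubation time. These values describe each substance acting alone. To distinguish killing from slowed growth, also compare the final counts with the starting inoculum.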